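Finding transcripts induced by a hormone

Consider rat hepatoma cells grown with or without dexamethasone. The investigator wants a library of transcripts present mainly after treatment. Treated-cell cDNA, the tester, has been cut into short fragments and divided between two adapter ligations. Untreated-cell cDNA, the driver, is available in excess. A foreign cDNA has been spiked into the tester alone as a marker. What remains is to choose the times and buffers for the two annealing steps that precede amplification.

A library of this kind arises from the strands left over after a first round of annealing. In that round, driver captures shared sequences and abundant fragments reanneal fastest, so the remaining single strands become both enriched and equalized. In the second round, leftovers from the two tester samples pair with each other. Only these hybrids carry both adapters and amplify exponentially.

It is tempting simply to prolong the first round. However, the same depletion that improves the leftovers also brings their annealing close to a halt. With polyethylene glycol (PEG) held at 5%, going past roughly 18 hours can produce no amplifiable library, and further cycling may not recover one. The second round must be accelerated with more PEG, which increases the effective concentration of the strands.

1. Prepare one 5 µl reaction per adapter, each containing 10 ng of tester and 600 ng of driver in hybridization buffer with 5% PEG 8000.
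2. Denature beneath oil and anneal for about 45 hours at 68 °C.
3. Merge the reactions without remelting and adjust to 15% PEG. The stock volume is the merged volume × (target − current)/(stock − target), so 10 µl takes about 2.9 µl of a 50% stock.
4. Anneal for 24 hours more, then dilute, fill in the ends and perform nested suppression PCR.

The numerical guidance has a narrow experimental basis. For the hepatoma cells, try first rounds of 8, 24 and 45 hours, each finished at both 5% and 15% PEG. Discard conditions that amplify erratically, and compare the rest with the original tester by quantitative PCR. Prefer the one that raises the spike most while leaving common and scarce shared transcripts at comparable, low, measurable levels. Genes that dexamethasone induces only slightly will probably gain less than the spike. Where PEG cannot be adjusted, settle for an 8-hour first round and poorer enrichment.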